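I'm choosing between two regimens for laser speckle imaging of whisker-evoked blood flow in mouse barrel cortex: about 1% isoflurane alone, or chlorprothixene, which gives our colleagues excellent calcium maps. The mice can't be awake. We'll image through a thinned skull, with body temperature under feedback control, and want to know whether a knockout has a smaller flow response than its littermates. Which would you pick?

Cooling under either drug is a common concern, but your feedback control covers it.

More important is that one option is recommended by its performance on a different signal. A drug that is gentle on neurons need not be gentle on the vessels they command, and if it holds the normal response near zero, a deficit has nowhere to show. Your flow increase depends heavily on arterioles opening, so suppressing them could make knockouts and littermates look alike.

I'd take the isoflurane, despite its reputation as a vasodilator. In auditory cortex, chlorprothixene can remove nearly all evoked arteriolar dilation while wide-field calcium maps stay convincing. Isoflurane at about 1% barely widens resting vessels, and the evoked response comes later but is retained or enhanced. Blunting is reported above approximately 1.5%.

Other labs have had mixed results, and carrying this over to barrel cortex and speckle is an inference. Pilot a few littermate controls with brief induction and no chlorprothixene premedication. Wait for stable flow, allow for a slow peak, and confirm that whisker trials stand well clear of unstimulated ones. Then hold that dose for both genotypes.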